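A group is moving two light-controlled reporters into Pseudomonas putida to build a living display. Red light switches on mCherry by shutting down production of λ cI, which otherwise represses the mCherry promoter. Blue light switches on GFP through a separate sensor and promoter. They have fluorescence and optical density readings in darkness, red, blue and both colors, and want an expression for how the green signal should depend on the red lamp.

Start from what each cell makes. Without red light, cI is abundant and mCherry is scarce. With red light, the reverse holds. Either protein might depress GFP, even though its promoter has no designed cI site.

Let P be background-corrected GFP fluorescence per OD at a fixed, inducing blue intensity. As a simple model, write P = P₀ × s × b, where P₀ is undisturbed expression, s is the fraction remaining after cI-associated suppression, and b is the fraction remaining after mCherry burden. Dividing the red-on reading by the red-off reading cancels P₀:

R = (s_on / s_off) × (b_on / b_off).

Red light removes cI, so the first factor should be at least one. It adds mCherry, so the second should be at most one. A burden-only model omits the first factor and cannot predict GFP rising under red.

Thus R above one suggests suppression, R below one suggests burden, and R near one could be independence or cancellation. Repeat under identical lamps with the red sensor lacking its inverter. If the dependence disappears, the inverter is implicated, although this control does not match burden. The evidence for suppression comes from one E. coli strain, so measure its direction and size in your host.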